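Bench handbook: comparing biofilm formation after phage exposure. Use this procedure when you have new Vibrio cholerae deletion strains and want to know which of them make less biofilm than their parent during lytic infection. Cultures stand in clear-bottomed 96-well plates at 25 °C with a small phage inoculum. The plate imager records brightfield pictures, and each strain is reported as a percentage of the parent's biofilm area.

1. Include ∆vpsL with phage. Some biofilm-defective mutants, including this one, can aggregate during infection without the polysaccharide VPS, so darkness alone does not identify VPS-dependent biofilm.
2. Score it and the parent over the whole run, viewing the masks, to learn whether aggregates get counted.
3. If its score is negligible, add no filter. Otherwise, cap object area in all wells, removing its aggregates but preserving parental biofilms. Label matrix if no cap does both.
4. Calculate percentages once ∆vpsL reads near zero and the parent's biofilm is still detected.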